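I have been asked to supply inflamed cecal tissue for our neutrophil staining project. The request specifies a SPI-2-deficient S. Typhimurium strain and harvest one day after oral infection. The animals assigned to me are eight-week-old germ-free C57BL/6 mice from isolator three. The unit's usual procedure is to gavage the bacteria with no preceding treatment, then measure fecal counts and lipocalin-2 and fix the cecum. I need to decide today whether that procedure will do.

A SPI-2 mutant and a one-day harvest make me pause. In specific-pathogen-free mice given streptomycin, that combination can produce heavy colonization with hardly any colitis, and ampicillin pretreatment is more reliable if the strain is already resistant. But that difference depends on the resident community each drug leaves behind.

These mice are germ-free. They have no community to deplete or reshape, and Salmonella colonizes them without help. An antibiotic would add a gavage for no benefit, so I will follow the unit's procedure.

I will check the isolator's latest sterility records, collect baseline pellets, and give the usual oral inoculum with aseptic handling. A few mice will receive vehicle alone to provide uninfected tissue. At 24 hours I will plate feces, measure lipocalin-2 and fix the ceca. Before handing over the blocks, I will confirm that lipocalin-2 rose well above 200 ng/g and that the sections show colitis, as I would for any batch. The booking can stand.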